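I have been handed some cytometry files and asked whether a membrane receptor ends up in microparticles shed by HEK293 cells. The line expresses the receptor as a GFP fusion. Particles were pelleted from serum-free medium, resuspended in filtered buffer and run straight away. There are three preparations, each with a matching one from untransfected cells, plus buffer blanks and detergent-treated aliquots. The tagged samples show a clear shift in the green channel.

What could make these events green apart from the fusion protein? With immunostained microparticles I would distrust a shift over isotype, since an antibody can adhere to particles that lack its antigen. I would then need that very antibody on antigen-negative particles before believing anything.

Here, though, the particles went from buffer into the cytometer, and the fluorophore was made by the cells. No antibody was added, so none can be sticking to membranes or forming aggregates. There is no antibody background to measure and no reason to request more preparations.

The ordinary GFP analysis will do. I will check that acquisition settings match, use the buffer files to locate instrument noise, and set the autofluorescence boundary with the untransfected samples. Then I will apply that gate to all three tagged preparations and check that detergent removes the green events, as expected of membrane particles. If it does, I will report that the tagged receptor's fluorescence is detected in microparticles, giving the intensity and the positive fraction among the particles our instrument can see.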